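A treatment can alter a signal without altering the process that it reports. In Vibrio cholerae lacking efflux pumps, the gene hutA rises as though iron were scarce. The real driver is an envelope stress response, which shares control of that gene with the iron regulator.

Similarly, intestinal organoids from colonized animals can accumulate more fluorescent calcein, as though their export pump were weak. A possible explanation is that colonization increases the esterases that generate the fluorescence.

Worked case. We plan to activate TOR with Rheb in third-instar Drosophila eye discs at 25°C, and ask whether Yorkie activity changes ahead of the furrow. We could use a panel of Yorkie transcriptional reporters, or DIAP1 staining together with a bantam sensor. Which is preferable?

End products have several controls, any of which a broad treatment may disturb. Here Rheb is that treatment, and DIAP1 and bantam, like hutA and calcein, might answer to something else, falsely indicating Yorkie inhibition.

In wing discs, high TOR lowers both without detectable loss of Yorkie activity. Low TOR makes pouch Yorkie more nuclear despite reduced binding and output, an accumulation not seen in the eye. Whether eye discs share the first error needs checking. Choose the panel, validate it by Yorkie knockdown, and stain DIAP1 alongside. Less protein with steady reporters would indicate a bypass, which enhancer occupancy can test.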